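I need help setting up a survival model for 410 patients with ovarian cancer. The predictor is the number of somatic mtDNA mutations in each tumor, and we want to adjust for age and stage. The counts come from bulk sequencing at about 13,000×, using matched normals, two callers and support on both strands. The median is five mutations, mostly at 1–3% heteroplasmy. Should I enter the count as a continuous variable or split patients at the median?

Keep it continuous, but rebuild it first. So many low-level calls may include systematic artifacts that pass all your filters despite the depth, and your model could end up relating survival to sequencing error.

Recount above 5%. Compare those calls' strand-specific substitution spectrum with the 1–2%, 2–3% and 3–5% bins, looking especially for extra T>G and reduced strand bias. Workflows differ, so lower the threshold if every added bin looks like the high-level set. Otherwise, fit your Cox model to the counts above 5% and describe the remainder as unresolved.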